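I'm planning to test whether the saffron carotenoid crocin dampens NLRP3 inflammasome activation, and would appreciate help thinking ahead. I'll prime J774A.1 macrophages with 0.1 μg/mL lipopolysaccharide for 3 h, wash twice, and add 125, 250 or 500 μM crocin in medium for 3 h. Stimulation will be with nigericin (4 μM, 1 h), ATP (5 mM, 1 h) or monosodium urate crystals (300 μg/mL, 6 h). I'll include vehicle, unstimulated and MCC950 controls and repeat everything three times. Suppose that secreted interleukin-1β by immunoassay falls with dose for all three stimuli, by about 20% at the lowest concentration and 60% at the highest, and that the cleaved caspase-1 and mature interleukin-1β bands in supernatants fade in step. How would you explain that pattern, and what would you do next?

I notice first that nigericin, ATP and urate crystals start by different routes, so a fall with all three points to something shared. The fading bands also show that the immunoassay is tracking a real loss of mature cytokine. Crocin's colour is an unconvincing explanation, since it would be washed off the assay plate and would not fade a blot.

Could the cells simply be poisoned? That would lower all the supernatant signals together, and 500 μM sounds high. However, I would need to lose or disable roughly 60% of the macrophages, within about four hours for the short stimuli. Crocin is a water-soluble glycoside that is generally well tolerated over such short exposures, and 500 μM adds negligible osmolarity. Cumulative toxicity should also be worse in the longer urate experiment. I consider this unlikely, and crocin-only wells with LDH release and cell counts would confirm it, using crocin blanks for the colour.

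Could it be reduced priming? Adding crocin after three hours of lipopolysaccharide and washing means that much of the precursor and NLRP3 has already been made. Some decline during the next three hours is possible, but less precursor alone would not explain less cleaved caspase-1.

My reading is that crocin dampens NLRP3 inflammasome activation in a dose-dependent way, at a shared step at or before caspase-1 cleavage, with half inhibition at roughly 300 to 400 μM. That does not yet imply direct binding to NLRP3.

Next I would blot lysates for NLRP3, pro-interleukin-1β and caspase-1, and measure ASC specks or oligomers. Fewer specks with unchanged protein levels would place the effect at or before assembly. I would then examine potassium efflux and mitochondrial oxidants, test AIM2 or NLRC4 activation for selectivity, and confirm the result in primary macrophages.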